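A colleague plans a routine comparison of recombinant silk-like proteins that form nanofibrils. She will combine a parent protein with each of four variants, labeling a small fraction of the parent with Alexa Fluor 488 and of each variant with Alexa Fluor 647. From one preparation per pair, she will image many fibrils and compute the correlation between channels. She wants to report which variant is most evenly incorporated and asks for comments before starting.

A league table from this plan could credit the variants with differences that belong to labeling or preparation. In cationic C16 peptide amphiphile fibers imaged by TIRF, the mean and distribution of the correlation change when Cy3 and Cy5 trade monomers, even at 5 mol% far from the β-sheet segment. The effect's reach to other dyes and materials is not established, so she needs to check her own. Keeping the parent's dye constant cannot be assumed to cancel bias, and extra fibrils only reduce random error.

I recommend these changes.

1. Label every pair in both directions. Make several independent preparations of each and handle them side by side.
2. Plot the distributions and calculate one mean per preparation. Assignment matters if means differ clearly more between directions than among repeats. Do not treat their average as corrected, since that requires equal and opposite biases.
3. Mix unlabeled proteins before assembly, across compositions at one total concentration. Measure circular dichroism near 220 nm once assembly is complete.
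4. Calculate the additive signal: parent fraction × pure parent signal + variant fraction × pure variant signal. A clear departure suggests mixing. Agreement is consistent with segregation, including segments within one fibril, and tells little when the pure signals are similar.
5. Dilute concentrated, unlabeled equimolar co-assemblies and pure fibrils into D2O, making sure the fibrils persist. Provided the masses can be distinguished, follow each protein's fully deuterated fraction by mass spectrometry from minutes to days.
6. Look for the two proteins' kinetics to converge relative to their pure fibrils, which suggests mixing. Among segregated pairs, if the shared parent exchanges fast, greater slowing of the parent suggests less segregation.

Steps 3 to 6 yield an inferred, qualitative order. She should report that order and use her micrographs to show whether the proteins share fibrils, sort apart or form large blocks.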